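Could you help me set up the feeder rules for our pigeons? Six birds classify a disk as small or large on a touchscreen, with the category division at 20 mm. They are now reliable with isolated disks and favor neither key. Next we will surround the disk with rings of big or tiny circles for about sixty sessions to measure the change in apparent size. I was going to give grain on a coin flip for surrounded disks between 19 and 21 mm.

I would drop the coin flip. A ring that enlarges the disk's appearance will cause mistakes mostly below 19 mm, so birds will gain grain by answering "small" more often with that ring. Your measured illusion will erode. Let each ring's division track what the bird sees.

Keep isolated disks mixed in, and model each bird with Pr(large) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). Diameter minus 20 mm is x, Φ is the normal CDF, λ covers lapses, and S_c is noise. P_c is the ring's perceptual offset, zero without a ring, while D is a key preference shared throughout.

Borrow Gaussian priors for P_c from other subjects until you have your own sessions, since flat priors make the division lurch. Use gamma priors for noise and a zero-mean Gaussian for D.

Open at the prior means, then refit after every choice once all conditions have appeared. Feed "large" when x exceeds the estimated P_c, and "small" otherwise. Never add D.

This has little animal validation, so first confirm that it recovers offsets planted in simulated learning birds.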